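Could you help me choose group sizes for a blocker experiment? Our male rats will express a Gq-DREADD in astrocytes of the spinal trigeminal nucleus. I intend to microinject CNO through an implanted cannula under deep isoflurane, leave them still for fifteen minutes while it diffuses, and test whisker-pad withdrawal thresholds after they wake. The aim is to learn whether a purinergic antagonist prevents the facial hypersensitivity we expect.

First establish that you will have something to block. In male rats, activating spinal astrocytes with systemic CNO causes mechanical hypersensitivity after awake dosing, but not after dosing untouched under deep isoflurane, despite full recovery. Local trigeminal delivery might share that problem.

Infuse DREADD and control-vector rats either awake and freely moving or under your planned anesthesia. Compare facial von Frey changes from baseline at about 1.5 and 4.5 hours. Size the antagonist groups from that pilot's effect and variability, and use awake infusions unless hypersensitivity also appears after anesthetized ones.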